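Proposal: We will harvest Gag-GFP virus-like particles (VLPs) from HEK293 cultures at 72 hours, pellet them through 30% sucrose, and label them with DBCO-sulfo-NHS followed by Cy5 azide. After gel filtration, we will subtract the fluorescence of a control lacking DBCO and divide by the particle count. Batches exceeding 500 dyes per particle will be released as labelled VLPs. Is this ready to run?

Review: Leftover free dye is the obvious worry, but the control lacking DBCO accounts for it. My concern is that a reading from the whole tube is credited to one of its contents. Whenever something else contributes to a total and is missing from the blank, the named component is overstated. Hydroponic growers meet this when they count all manganese lost from solution as plant uptake, although much never enters the plants, possibly because it precipitates.

Here the cushion also collects extracellular vesicles, whose amines react with the linker. Their dye survives your subtraction, so a batch could pass with its VLPs mostly dark.

Budding from the same cells does not make the two equally reactive. With this chemistry, a vesicle minority can take nearly all the dye, leaving about 5% of VLPs detectably labelled at an average of 900 dyes per particle.

Please add a test of whether vesicles alone explain the signal. Obtain their fraction, f = 1 − VLPs/total, from GFP and scattering counts. Label mock-transfection vesicles, matching vesicle concentration, culture history and reaction conditions, to find their dyes per particle, E. With your average M, estimate dyes per VLP as (M − fE)/(1 − f). Then image both colours, and base release on the proportion of GFP-positive particles that also carry Cy5.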